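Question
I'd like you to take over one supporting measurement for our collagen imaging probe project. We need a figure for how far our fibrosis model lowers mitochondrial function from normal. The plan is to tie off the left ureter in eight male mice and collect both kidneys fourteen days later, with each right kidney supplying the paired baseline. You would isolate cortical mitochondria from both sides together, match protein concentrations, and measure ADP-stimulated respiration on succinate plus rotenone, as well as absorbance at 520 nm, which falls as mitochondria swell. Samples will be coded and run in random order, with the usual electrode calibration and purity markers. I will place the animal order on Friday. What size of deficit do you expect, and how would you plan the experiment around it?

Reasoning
Fourteen days of obstruction causes severe tubular injury, so I expect lower respiration on the left. Let's see what could distort the size of that drop. Isolation favours mitochondria that survive intact, and succinate with rotenone bypasses complex I, so we could miss some damage. That limits what we call the result, but succinate-supported respiration per milligram of recovered protein is still a reasonable supporting measurement. Fibrotic debris could dilute that protein, though your purity markers should reveal it. Drift during the session is covered by joint isolation and random order.

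What about the denominator? You want the fall from normal, and the right kidney will have spent two weeks doing the work of two. I know from renal physiology that it grows, filters more and reabsorbs more sodium, at a cost borne largely by cortical mitochondria. It also shares a circulation with the injured kidney. If its respiration rises, we exaggerate the deficit. If its mitochondria are stressed and somewhat swollen, we understate it, and two affected kidneys could even look reassuringly alike.

Would the absorbance warn us? I don't think so, because it is read against the same right kidney, and swelling shared by both sides disappears in that comparison. Pairing removes variation between mice, but it also removes anything the operation does to the whole mouse. The right side might prove nearly normal per milligram, yet nothing in this design could establish that, and controls bought later would bring a batch difference.

My rough expectation is respiration about 40 percent below normal, with anything from 20 to 60 percent unsurprising, and lower absorbance on the obstructed side. I am fairly confident of the direction, much less of the size, and I wouldn't assume the paired difference will match it.

So on Friday, order sixteen matched males and randomize eight to sham surgery. I would process both kidneys from sham and obstructed mice together on each collection day, and report obstructed left against sham left as your deficit from normal.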